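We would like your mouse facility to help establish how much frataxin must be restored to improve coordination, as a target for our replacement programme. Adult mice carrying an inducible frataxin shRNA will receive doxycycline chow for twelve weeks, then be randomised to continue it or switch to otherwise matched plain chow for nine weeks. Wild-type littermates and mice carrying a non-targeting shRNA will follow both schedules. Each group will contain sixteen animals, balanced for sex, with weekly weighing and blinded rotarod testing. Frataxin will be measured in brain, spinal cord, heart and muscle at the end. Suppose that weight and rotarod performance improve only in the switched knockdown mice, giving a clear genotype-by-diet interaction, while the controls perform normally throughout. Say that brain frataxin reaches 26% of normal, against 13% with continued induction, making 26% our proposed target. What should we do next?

Randomisation, blinding and sixteen animals per group make the improvement credible. Practice on the rotarod would also benefit the mice kept on induction, and the non-targeting controls address the general burden of expressing an shRNA. Normal performance on both diets shows that doxycycline does not measurably impair a mouse with normal frataxin.

Does it impair a mouse with very little? Doxycycline inhibits mitochondrial translation, while frataxin deficiency restricts the supply of iron-sulphur clusters to the same respiratory chain. Healthy animals may have enough reserve to tolerate the drug, whereas depleted animals may lose weight and coordination because of the combined burden, although results on such sensitivity differ between laboratories. The switched mice regained some frataxin and stopped taking a mitochondrial inhibitor at the same time. Relief from the drug could therefore improve only that group, producing exactly the observed genotype-by-diet interaction. Controls that were never impaired cannot distinguish the explanations.

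The consequence for the programme is serious. If withdrawal accounts for much of the benefit, the rise from 13% to 26% may merely accompany recovery, and a therapy designed to reach 26% could meet its target without improving coordination. A doubling from such a low level could well help, but these data cannot apportion the effect. The figure is also a single terminal brain measurement, and recovery in muscle, heart or sensory pathways might contribute to rotarod performance. The other tissue measurements can inform that question, although all are subject to the same change of diet. More animals or a longer withdrawal would leave the ambiguity intact.

The 26% figure should remain provisional while frataxin is restored with doxycycline held constant. After twelve weeks of induction, mice should be randomised to graded doses of an shRNA-resistant frataxin vector or an empty vector, all remaining on doxycycline, with doses chosen to give levels below, near and well above 26%. Frataxin should be measured in dorsal root ganglia as well as the existing tissues. Continued drug exposure may make the estimate conservative, but the target should come from the level at which coordination improves in that comparison.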